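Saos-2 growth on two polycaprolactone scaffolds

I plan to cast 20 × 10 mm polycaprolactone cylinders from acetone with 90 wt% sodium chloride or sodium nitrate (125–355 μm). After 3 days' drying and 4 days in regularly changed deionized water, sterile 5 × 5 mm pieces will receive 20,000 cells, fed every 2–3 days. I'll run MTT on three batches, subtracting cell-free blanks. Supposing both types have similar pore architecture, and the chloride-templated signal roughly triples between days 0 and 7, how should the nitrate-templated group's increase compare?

In salt leaching, the salt is a temporary template. Polycaprolactone solidifies around the crystals as the acetone evaporates, and water then dissolves them, leaving pores. At 90 wt%, either salt makes up roughly 80% of the solid volume, so the crystals touch and water can work through the whole network. Neither salt reacts appreciably with the polymer under ordinary casting conditions. Once leached, both scaffolds are therefore the same material, and similar pore architecture gives them similar attachment area and access to nutrients.

Could enough nitrate remain to slow the cells or alter MTT reduction? It would have to survive washing and then reach many millimolar in the medium, since mammalian cells tolerate nitrate well. Sodium nitrate dissolves at roughly 90 g per 100 mL of water, more than twice the solubility of sodium chloride. Diffusion through several millimetres of water-filled pores takes hours to about a day, so four days with regular changes should remove essentially all accessible salt. Any traces released later will be diluted in the medium and removed at each feed. Residual nitrate is therefore very unlikely to affect the comparison.

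MTT reports the total reducing activity of the living cells. With the same cell line seeded at the same density on equivalent surfaces, both growth and activity per cell should be similar, and your cell-free blanks account for background from the scaffolds.

The nitrate-templated group's signal should also roughly triple between days 0 and 7, with any difference from the chloride group probably falling within batch-to-batch variation. That would indicate that sodium nitrate serves about as well as sodium chloride for making scaffolds that support the first week of Saos-2 growth.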